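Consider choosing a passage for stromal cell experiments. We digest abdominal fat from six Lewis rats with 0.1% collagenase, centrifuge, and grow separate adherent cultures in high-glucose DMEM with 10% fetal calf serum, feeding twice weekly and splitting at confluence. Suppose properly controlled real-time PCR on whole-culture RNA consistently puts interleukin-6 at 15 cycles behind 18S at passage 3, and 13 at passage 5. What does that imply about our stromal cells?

A cell released from your rat fat endures collagenase, settles on stiff plastic, and then goes through repeated rounds of feeding, crowding and detachment. Stromal cells multiply under this routine, but can become stressed or begin to senesce, raising interleukin-6.

A macrophage carried along with them could also attach and make interleukin-6. However, it divides poorly here and tends to stay behind at each split. To explain your result, an already small, dwindling population would have to dominate the signal and increase its output sharply by passage 5, which is unlikely.

A stromal cell also responds within hours to fresh serum, so harvest timing could shift this short-lived transcript. That would need to differ systematically between passages across six separate cultures, and nothing in your routine suggests it does.

Two cycles closer to 18S means about fourfold more interleukin-6 mRNA at passage 5, assuming near-doubling per cycle, and the stromal cells themselves are the likeliest source. Choose passage 3 if you want the lower baseline, and avoid treating the two passages as interchangeable. The result alone does not establish greater secretion or senescence.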